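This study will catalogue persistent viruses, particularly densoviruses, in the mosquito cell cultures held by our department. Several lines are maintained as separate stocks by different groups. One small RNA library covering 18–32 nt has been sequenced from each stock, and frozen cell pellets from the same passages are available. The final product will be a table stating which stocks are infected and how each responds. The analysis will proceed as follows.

Infection status will rest on a direct PCR-based test of every stock, including those without viral reads. Small RNAs reflect what the host processes, and one infected stock can yield abundant densoviral reads while another of the same line yields none. Neither greater depth nor strong host signals remove this risk. Evidence on its frequency is scarce, so we will compare both assays for each stock.

1. We will sample each stock separately. Reports about the line elsewhere will count only as grounds for suspicion, and normal growth will exempt no culture.

2. We will run RT-PCR on random-primed cDNA from total RNA, targeting two viral regions and a host ribosomal protein gene. Runs will include positive, no-template and no-reverse-transcriptase controls.

3. We will compare untreated, DNase-treated and RNase-treated aliquots, since densoviral DNA can enter RNA preparations. Signal that withstands DNase and requires reverse transcription will be scored as transcripts. Signal that withstands RNase will be scored as DNA and checked by PCR on extracted DNA.

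4. We will plot any viral reads by position and strand, separately for 18–23 nt and 24–32 nt. A 21-nt peak on both strands will suggest processing of double-stranded viral RNA. Mostly antisense piRNAs confined to one segment will raise the possibility of an integrated fragment.

5. We will require the two amplicons to agree. Where they conflict or integration is suspected, we will amplify additional regions outside any piRNA-producing segment.

6. We will tabulate infection and small RNA response in separate columns. A confirmed positive will be listed as infected even if its library has no viral reads. Only a controlled negative direct test will be listed as "virus not detected." A stock with a negative library and no valid direct test will remain "undetermined; no viral small RNAs detected."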